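Red cells given the channel activator Yoda1 in culture medium show no detectable water loss for hours, probably because calcium is low. Anyone sampling at thirty minutes, which suffices in calcium-rich saline, would dismiss a working drug.

Similarly, certain enzyme inhibitors let go if diluted after an hour but hold fast after twelve, probably because their permanent bond forms slowly. The short test mislabels them as reversible. Each error confuses an unfinished response with an absent one.

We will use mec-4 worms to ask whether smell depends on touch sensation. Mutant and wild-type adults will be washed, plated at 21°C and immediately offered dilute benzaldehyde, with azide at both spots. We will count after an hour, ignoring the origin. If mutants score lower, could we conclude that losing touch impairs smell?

A single cutoff suited to healthy animals cannot separate tardiness from inability either. The slow step here is escape from clumps, which hold washed mec-4 worms for roughly 15 minutes. That probably depresses their score, so poor smell would not follow. And because the odor dissipates meanwhile, later sampling alone is no cure, nor is ignoring the origin. Equalize the start before interpreting any deficit.

1. Leave both strains on odorless, azide-free plates for 15 minutes, and check that they have dispersed.
2. Add odorant and solvent on opposite sides.
3. Add azide to both spots 5 minutes afterwards.
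4. Wait more than 2 hours, equally for both strains.
5. Calculate (odor − control)/(odor + control) from trapped worms only.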